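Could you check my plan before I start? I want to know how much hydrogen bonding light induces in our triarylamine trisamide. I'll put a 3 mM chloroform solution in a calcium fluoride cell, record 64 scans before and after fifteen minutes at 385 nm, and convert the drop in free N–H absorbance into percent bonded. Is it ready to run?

You are naming a whole change after one contributor. Whenever something else feeds the same total, the named part comes out too large. In detergent extraction of plasma, for example, high salt can leave a watery layer beneath the detergent, and anyone who calls everything left after decanting "extract" overstates its volume.

Your extra layer is oxidation. Irradiation in chloroform makes radical cations, which also deplete the free N–H band, so you could report assembly where little has occurred. In these compounds a few percent of radicals can affect several times as many molecules, probably by mixed-valence association, so subtracting the radical percentage won't rescue you.

Your irradiated value is only an upper bound, and should be reported as "at most Y%". Add a time series and a dark control of the same age and thermal history. Treat bands near 3200 and 1566 cm⁻¹ as oxidised species. Claim assembly only if the stack bands at 3290 and 1655 cm⁻¹ outgrow the control and prompt small-angle scattering agrees.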